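A preparation can go on changing while it is purified and held, so what you measure may differ from what you collected. Protein chemists meet this when they delete a contact from a complex. The purified assembly can shed subunits, which regroup into normal pairs and possibly supply the missing activity. An important contact then looks dispensable, on the evidence of a mixture that formed in the tube.

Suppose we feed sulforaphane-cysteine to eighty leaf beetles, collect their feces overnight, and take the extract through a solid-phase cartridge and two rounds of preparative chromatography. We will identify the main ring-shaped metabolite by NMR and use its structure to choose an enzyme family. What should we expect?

Here too, handling separates collection from measurement, letting later forms replace earlier ones. The counterpart of the intact complex is a 4-amino metabolite, which changes spontaneously during purification into a hydroxy form, the cyclic mercaptopyruvate conjugate. Expect an inflated share of the latter. Having lost the cysteine nitrogen, it looks like an aminotransferase's work.

Isolating it therefore does not establish transamination. First examine fresh crude extract by LC-MS for the amino form, at m/z 295.025 in negative mode, beside the hydroxy form at 296.009. Then feed conjugate made with [¹³C₃,¹⁵N]cysteine. If the amino form gains four daltons, the nitrogen has stayed, and enzymes that oxidize amino groups become your first candidates.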